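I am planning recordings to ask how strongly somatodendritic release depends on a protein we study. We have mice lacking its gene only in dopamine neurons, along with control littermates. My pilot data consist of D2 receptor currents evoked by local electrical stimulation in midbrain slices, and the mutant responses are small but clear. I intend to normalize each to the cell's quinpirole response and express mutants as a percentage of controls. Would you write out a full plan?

Make your main comparison while norepinephrine axons are suppressed in both genotypes. Local stimulation fires these axons too, and what they release reaches the same D2 receptors. Because the deletion spares them, a small part of the normal response can become about half of the mutant response. Quinpirole normalization leaves this inflation in place, as it says nothing about where transmitter came from.

Take a fresh slice for every cell, with AMPA, NMDA, GABA-A and GABA-B blockers present. Wait five minutes or more after breaking in, then stimulate at one-minute intervals for the whole recording. Five 250 µA pulses at 40 Hz are a reasonable choice. Collect three measurements, each the mean of three steady peaks.

1. Measure the baseline, B.
2. Measure U after roughly eight minutes of 1 µM UK14,304, which activates inhibitory α2 autoreceptors on norepinephrine axons.
3. Measure recovery after roughly eight minutes of the antagonist idazoxan at 1 µM. If the current fails to climb back toward B, you cannot exclude rundown.

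Your estimate is 100 × mean U(mutant) / mean U(control). Form each mean from per-mouse averages, and resample mice for bootstrap confidence limits. Give the uncorrected baseline ratio as well.

The contribution is not well mapped across regions and electrodes, so inspect your own losses cell by cell. A spared input predicts comparable absolute losses, B − U, with greater fractional losses, (B − U)/B, in mutants. If the fractions are equal, suspect rundown or an action on the dopamine neurons themselves.

In separate recordings, compare capacitance-normalized responses to 1 and 10 µM dopamine, and show that the residual IPSC disappears in tetrodotoxin and, independently, in sulpiride.

When writing up, explain that the separation is pharmacological and possibly incomplete, and that D2 current may not be proportional to release. Some protein may outlast the deletion, so a residual does not establish release without it.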